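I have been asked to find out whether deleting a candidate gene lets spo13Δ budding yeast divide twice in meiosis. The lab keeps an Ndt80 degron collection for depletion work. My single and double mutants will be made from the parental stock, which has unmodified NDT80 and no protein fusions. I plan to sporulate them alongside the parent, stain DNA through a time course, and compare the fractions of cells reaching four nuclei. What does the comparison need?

A division count reflects everything engineered into a strain, including parts that are never switched on. That makes me think of our degron collection. The uninduced tag cuts Ndt80 to roughly a tenth of normal, even without TIR1, and lets about half of spo13Δ cells divide twice while barely affecting otherwise normal cells. If my mutants came from those stocks, I would need untagged counterparts and a protein measurement before crediting the deletion.

Mine come from the parent, though, and its NDT80 is unmodified. Neither mutant will carry a tag, so there is none to contribute to a rescue. The candidate deletion is the only difference between them, and the ordinary comparison answers the question. Extra strains and an Ndt80 blot would add nothing to it.

I will run independent isolates in parallel and sample late enough to catch slow divisions. If the double mutant reproducibly makes four nuclei while spo13Δ stops at two, I will report that deleting the candidate restores the second division.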